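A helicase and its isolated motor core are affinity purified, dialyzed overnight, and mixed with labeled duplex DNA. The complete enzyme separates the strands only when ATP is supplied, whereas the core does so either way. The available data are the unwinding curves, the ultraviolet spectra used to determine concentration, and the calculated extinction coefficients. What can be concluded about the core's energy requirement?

Dialysis removes only free nucleotide, so a core that releases it more slowly than its parent may stay fueled. Absorbances add. With protein extinction coefficient ε at 280 nm and n adenine nucleotides per subunit, A260/A280 is

R = (0.6ε + 15,400n)/(ε + 2,300n).

Rearranging gives

n = ε(R − 0.6)/(15,400 − 2,300R).

Calculate this for both constructs. The evidence is indirect, since nucleic acid also raises R. Therefore, dialyze until R plateaus near 0.6 and reassay with and without ATP. Restored dependence supports carryover, while continued activity justifies investigating nucleases or passive melting.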